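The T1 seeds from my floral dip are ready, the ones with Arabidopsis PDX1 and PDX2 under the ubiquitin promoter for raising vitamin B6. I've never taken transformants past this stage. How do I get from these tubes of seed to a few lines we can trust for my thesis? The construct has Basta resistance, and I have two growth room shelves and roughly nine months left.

Aim for three independent, single-locus, homozygous T3 lines. That takes about six months, so sow this week.

Stratify a few thousand dry seeds for three days at 4°C, sow on soil, and grow at 22°C with 16-hour days. Spray with about 120 mg/L glufosinate at seven to ten days, then twice more three days apart, including wild type to confirm the kill. Pot up 20 to 30 survivors, confirm by PCR across a promoter junction, and check both genes by leaf qPCR. Use primers to a transcribed region unique to the construct, with wild type and no-RT controls. Coding-region primers also count the native copies, which might be turned down as the pathway is boosted, so don't discard a line on normal total transcript alone. Sleeve and harvest each plant separately, since each is its own line.

Around month three, plate about 100 T2 seeds per expressing line on half-strength MS with 10 mg/L glufosinate. Keep five or six lines segregating 3:1, and grow ten resistant plants from each. Around month five or six, plate their T3 seed. Families with no sensitive seedlings are homozygous, and about a third should be.

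Measure B6 by HPLC, or a yeast bioassay if you lack access, in at least five biological replicates per line, randomized across both shelves with wild type and ideally null segregants. Grow these without Basta, and recheck transgene expression because silencing can appear late.

Measure B6 in T2 leaves too, which guides your choice and gives you thesis data if T3 runs late. Keep backup seed from every generation.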